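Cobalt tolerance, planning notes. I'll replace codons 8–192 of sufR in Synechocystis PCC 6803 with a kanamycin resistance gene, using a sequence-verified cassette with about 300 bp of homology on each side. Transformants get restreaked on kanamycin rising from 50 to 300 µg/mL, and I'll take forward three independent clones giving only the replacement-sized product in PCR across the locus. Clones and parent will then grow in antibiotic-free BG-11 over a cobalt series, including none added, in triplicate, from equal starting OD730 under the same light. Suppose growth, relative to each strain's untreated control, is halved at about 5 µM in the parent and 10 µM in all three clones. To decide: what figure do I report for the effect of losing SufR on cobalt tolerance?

The obvious figure is a twofold gain in tolerance, since the cobalt concentration that halves growth rises from about 5 to about 10 µM.

Synechocystis carries many chromosome copies, so surviving wild-type sufR could make this a partial loss and understate the effect, especially once kanamycin is withdrawn. That would require incomplete segregation, but the clones have been through rising selection and give only the replacement product across the locus. A chance second mutation is also a poor explanation for the same shift in three independent clones. Kanamycin is absent from the assay, and expressing growth relative to each strain's own untreated control allows for a difference in baseline growth.

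The straightforward reading holds. I'll report that deleting sufR raises the half-inhibitory cobalt concentration about twofold, from about 5 to 10 µM, in BG-11 under these growth conditions. I'll give the fitted value and confidence interval for the parent and each clone, treating the three clones as the independent mutant replicates.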